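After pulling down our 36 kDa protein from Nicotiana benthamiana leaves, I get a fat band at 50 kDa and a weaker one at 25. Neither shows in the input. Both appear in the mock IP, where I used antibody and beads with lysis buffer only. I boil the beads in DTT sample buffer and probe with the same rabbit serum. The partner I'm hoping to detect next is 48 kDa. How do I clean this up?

Those are the heavy (50 kDa) and light (25 kDa) chains of your IP antibody, as the mock confirms. Boiling in DTT releases them, and your anti-rabbit secondary detects them.

The easiest fix is a conformation-specific secondary, such as TrueBlot or VeriBlot, which preferentially recognizes native IgG. Reduce and boil the samples thoroughly, using fresh 50 to 100 mM DTT for 5 to 10 minutes, and block in milk. A light-chain-specific anti-rabbit secondary also suits you, since the remaining 25 kDa band is clear of both proteins. If you have a mouse antibody against the partner or its tag, use that with a cross-adsorbed anti-mouse secondary.

If the heavy chain still interferes, crosslink the antibody to the beads with 20 mM DMP in 0.2 M borate, pH 9, for 30 minutes, then quench with ethanolamine. Prewash with 0.1 M glycine, pH 2.5, to remove uncoupled antibody, and re-equilibrate. After the IP, elute with the same glycine and neutralize immediately with Tris. Check recovery, as crosslinking can weaken binding.

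Keep the buffer-only mock, which should now be blank at 50 kDa, and add a preimmune serum IP from leaf extract. Rubisco large subunit sticks to beads and runs close to 48 kDa, so you need that control to trust a partner band. Running a 10% gel longer will help separate them.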